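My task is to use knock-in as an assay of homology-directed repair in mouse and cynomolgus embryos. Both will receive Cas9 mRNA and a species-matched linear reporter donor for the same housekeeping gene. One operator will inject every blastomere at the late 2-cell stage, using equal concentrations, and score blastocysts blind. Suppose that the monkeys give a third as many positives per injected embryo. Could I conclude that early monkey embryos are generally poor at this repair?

The design looks even-handed, but its shared setting is one participant's optimum. If two systems peak at different times, sampling both at one system's peak confuses a difference in timing with a difference in capacity.

Late 2-cell injection favours mice, giving about twice their zygote rate. Cynomolgus embryos run the other way, with zygotes highest and 2-cell embryos much lower. I would be comparing mice at a good moment with monkeys at a bad one, and exaggerating any deficit. Aligning by genome activation wouldn't rescue me, because 4-cell injection is the poorest of the three in monkeys. The ranking has thin support and no established cause, so I couldn't even attribute it to repair.

I could claim only that this protocol works less well in monkeys at two cells. To say more, I need zygote groups in both species, injecting the monkey eggs once two pronuclei appear and checking from about six hours after sperm injection. To see how much higher monkey knock-in can go, I'll also suppress competing end joining in those zygotes, adding CasRx mRNA at 100 ng/µl and three or four POLQ guides at 50 ng/µl each. I'll split at least three collections between POLQ and control guides, and sequence both junctions.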